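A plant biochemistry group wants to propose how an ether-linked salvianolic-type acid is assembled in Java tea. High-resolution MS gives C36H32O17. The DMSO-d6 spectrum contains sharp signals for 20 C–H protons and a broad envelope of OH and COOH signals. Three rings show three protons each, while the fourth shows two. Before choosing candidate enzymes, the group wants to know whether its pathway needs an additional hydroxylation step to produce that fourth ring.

The answer depends on how many hydrogens the ring carries, so begin with how a hydrogen becomes a counted peak.

Each proton contributes a fixed area. At fixed area, height varies inversely with width, so a line twenty times broader is one twentieth as tall and can pass for baseline. In these acids, such broadening can affect individual aromatic and oxymethine sites while sparing the rest. Exchange between conformations or hydrogen-bonded states is a plausible but untested cause.

It follows that observed C–H ≤ true C–H. Since each hydrogen is either carbon-bound or exchangeable, we can write:

missing H = formula H − observed C–H − exchangeable H.

Here, missing H = 12 − exchangeable H. Declaring all twelve exchangeable merely assumes that none is missing. Room-temperature carbon and HSQC spectra cannot justify that assumption, because their signals can disappear too. We must therefore change the conditions and count again.

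1. Integrate against a sharp one-proton signal and inspect the splittings. A doublet of doublets near 8 and 2 Hz on the fourth ring requires two partners, and hence three ring protons.
2. Add a few microlitres of D2O to the same tube and reacquire. This matters most. Exchange removes OH and COOH signals, so emerging peaks, apart from residual water, belong in the C–H count.
3. If carbons or correlations remain absent, record HSQC and HMBC at around 328 K and obtain carbon shifts from the cross-peaks.
4. If lines stay broad, try methanol-d4 or acetone-d6. Recovery is only thinly documented, so judge the conditions by how complete each spectrum is.
5. Once the atoms balance and all couplings have partners, assign substitution. Connect the units by HMBC, or by NOESY where correlations across the ether fail.

If the fourth ring proves to have three protons, the reason for proposing an extra hydroxylation disappears.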